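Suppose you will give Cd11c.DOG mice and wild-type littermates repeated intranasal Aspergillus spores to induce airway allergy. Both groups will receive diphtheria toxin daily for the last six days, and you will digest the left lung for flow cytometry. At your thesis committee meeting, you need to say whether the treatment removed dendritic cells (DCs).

**1. Most people would first compare MHCII+CD11c+ totals. What will those show?**

They will not fall, even with working toxin. Neither will CD11b+ DC counts.

**2. Why not?**

Both gates include CD64+ inflammatory DCs, whose rise offsets the loss of conventional DCs.

**3. What should you show the committee?**

Exclude macrophages using MerTK and Siglec-F, then count XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs separately against the challenged, toxin-treated littermates. If the first two fall while the third rises, conclude that the toxin worked and report both changes.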